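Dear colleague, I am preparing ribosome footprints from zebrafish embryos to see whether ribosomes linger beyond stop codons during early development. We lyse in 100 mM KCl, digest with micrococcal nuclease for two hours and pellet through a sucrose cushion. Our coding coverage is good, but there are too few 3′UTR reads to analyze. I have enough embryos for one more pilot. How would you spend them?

Raise the salt and digest less. These 3′UTR footprints tolerate salt but are digested more readily than coding footprints, so 350 mM should preserve them rather than wash them away.

Split one lysate between 100 and 350 mM KCl, each with 5 mM magnesium and 5 mM calcium. Titrate the nuclease in both, starting near 100 units for 40–60 minutes at room temperature. Choose the mildest digest giving good monosomes, and compare 3′UTR reads divided by all mRNA reads. Results differ between laboratories, so confirm the gain in your embryos.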